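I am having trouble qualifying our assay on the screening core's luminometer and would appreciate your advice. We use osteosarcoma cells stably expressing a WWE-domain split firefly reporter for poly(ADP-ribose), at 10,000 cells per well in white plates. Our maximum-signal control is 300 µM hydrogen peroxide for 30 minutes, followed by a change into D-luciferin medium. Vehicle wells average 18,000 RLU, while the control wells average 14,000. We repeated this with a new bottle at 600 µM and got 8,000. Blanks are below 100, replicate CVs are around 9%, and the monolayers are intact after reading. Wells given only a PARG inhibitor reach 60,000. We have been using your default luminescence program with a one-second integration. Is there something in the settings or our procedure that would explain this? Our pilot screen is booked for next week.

My best bet is that the peroxide dose is too high, so try 25 to 50 µM. Hundreds of micromolar suits a PAR blot, but this type of reporter tends to peak near 50 µM in osteosarcoma cells and dim above that, even while PAR is elevated. The further drop at 600 µM fits this. Oxidative interference with the luciferase is the suspected cause, though unproven. Strong PARP1 activation can also drain NAD+ and then ATP, which firefly luciferase needs. Your low blanks, reasonable CVs and threefold PARG inhibitor response show that the reporter and reader settings are fine.

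On one plate, run vehicle and twofold steps of freshly diluted peroxide from about 3 to 200 µM, keeping your 30-minute treatment and medium change. Run the series in triplicate with and without a one-hour pretreatment with 1 to 10 µM olaparib. Keep the temperature steady and use pyruvate-free medium, since pyruvate consumes peroxide. Choose a dose on the rising part of the curve giving a strong, olaparib-sensitive response.

If available, treat a matched nonbinding WWE mutant line (R163A) alongside, normalizing each line to its own vehicle. A sensor rise with a flat mutant indicates PAR, while a fall in both indicates interference. If low doses still dim the signal, measure ATP in parallel wells with a lytic assay. ATP loss that olaparib prevents indicates PARP-driven depletion, whereas normal ATP points toward reporter damage.

Look at timing only after lowering the dose, since PAR decay would not explain readings below vehicle. To check for an early peak, equilibrate cells in luciferin medium for 20 to 30 minutes, take a baseline, add peroxide from a 10x stock and read every two minutes for 45 minutes.

If the window is small, try 25 to 50 µM peroxide with your PARG inhibitor. You can also keep next week's booking by using the PARG inhibitor alone as the maximum control. With 9% CVs, your numbers give a Z′ of about 0.5, so confirm that on a full plate of alternating controls first.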